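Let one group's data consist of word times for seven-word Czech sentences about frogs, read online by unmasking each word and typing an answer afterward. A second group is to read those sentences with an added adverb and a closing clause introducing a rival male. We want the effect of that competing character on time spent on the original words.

The groups differ in three ways, so on the log scale:

difference = rival + length + cohort or setup.

Even without a rival, lengthened-sentence groups in this online Czech task spend about a quarter less time on unchanged words, although which remaining term is responsible is unresolved. The old baseline therefore cannot isolate the rival.

A pilot without rivals removes the first term, and concurrent randomization removes the third, leaving length. Unless its confidence interval excludes a meaningful gap, first try canceling length with equally long rival-free sentences, collected alongside the rival condition.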